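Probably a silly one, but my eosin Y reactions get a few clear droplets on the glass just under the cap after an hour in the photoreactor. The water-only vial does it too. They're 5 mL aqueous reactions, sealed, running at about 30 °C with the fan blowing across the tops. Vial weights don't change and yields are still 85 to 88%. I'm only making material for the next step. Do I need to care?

No, you can carry on as you are. That's condensation: a little water evaporates from the warm solution and collects on the glass under the cap, which the fan keeps cooler. The water-only vial doing the same thing confirms it, and the droplets are clear because eosin Y isn't volatile.

The constant weights show that nothing is escaping, and a few droplets out of 5 mL won't change the concentration enough to matter, as your steady 85 to 88% yields bear out. Leave the fan where it is, swirl or tip the vial before opening to bring the droplets back down, and work it up as usual.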